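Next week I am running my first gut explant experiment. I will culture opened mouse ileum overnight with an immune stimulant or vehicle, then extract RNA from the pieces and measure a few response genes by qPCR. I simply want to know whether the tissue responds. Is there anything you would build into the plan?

Plan on extracting the villi that drop off overnight. They sometimes account for all the measurable induction, leaving a piece that yields good RNA but appears unresponsive. Centrifuge each well's medium and rinses (500 × g, five minutes and 4 °C are reasonable first settings), and lyse the sediment right away. Assay it apart from the piece so its signal stays undiluted. Match treated and control pieces by mouse and Peyer's patch presence, as villi from pieces with patches can react more. Evidence across stimulants is thin, so measure both fractions to see where yours acts.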